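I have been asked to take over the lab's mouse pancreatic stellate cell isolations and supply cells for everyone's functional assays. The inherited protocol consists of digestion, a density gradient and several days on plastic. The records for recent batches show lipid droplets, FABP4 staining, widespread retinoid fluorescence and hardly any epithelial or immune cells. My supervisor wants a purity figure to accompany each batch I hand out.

Copying down the retinoid-positive percentage could overstate purity by tens of points. Nothing in those records distinguishes stellate cells from the mesothelium covering the organ, and a batch could pass every check while being about one-third mesothelial. That estimate is thinly supported, and proportions can shift in culture, so I need my own count on the day of handover.

I will stain for SCA1 to identify fibroblasts and GPM6A to identify mesothelium, dividing each count by all nucleated cells. As a cross-check, I will run qPCR for Dpt and Ly6a against the mesothelial genes Msln and Upk1b.

If much mesothelium turns up, I need positive selection on SCA1, since excluding the usual lineages would leave it behind. My gate will be retinoid-positive, F4/80-negative and SCA1-positive. I will also exclude CD31 and CD45, because endothelium and some leukocytes carry SCA1.

Then I will repeat both assays, provisionally aiming for at least 90% SCA1-positive fibroblasts and under 5% GPM6A-positive cells. Sorting might activate them, so I will also compare Acta2 with unsorted cultures.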